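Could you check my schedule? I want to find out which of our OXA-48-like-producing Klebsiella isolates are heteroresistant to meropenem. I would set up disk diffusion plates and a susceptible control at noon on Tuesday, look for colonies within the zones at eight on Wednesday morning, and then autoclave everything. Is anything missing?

You need Thursday too. With such isolates, a zone that looks empty at 20 hours can hold colonies by 40, so Wednesday's clear plates are undetermined.

Measure susceptibility diameters at the standard time, photograph the zones on Wednesday, and keep clear plates and the control incubating until hour 40. A 4 p.m. start puts that reading at 8 a.m. on Thursday.

Late colonies might be resistant variants, or ordinary cells recovering once their enzyme has destroyed nearby meropenem. A clear control zone cannot separate those possibilities, so report any you find as presumptive positives.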